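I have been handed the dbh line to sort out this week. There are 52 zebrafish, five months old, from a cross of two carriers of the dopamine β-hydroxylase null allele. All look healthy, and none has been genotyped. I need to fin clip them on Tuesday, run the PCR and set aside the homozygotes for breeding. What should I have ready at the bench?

The bath matters most. Our usual 0.16 mg/ml tricaine often kills adult dbh homozygotes, whereas they survive 0.08 mg/ml. About 13 of mine should be homozygous, and I cannot spot them, so everyone gets the half dose from the first fish. Waiting for trouble would cost me the animals I want. I will mix 5 ml of buffered 4 mg/ml stock with 245 ml of system water and allow for slower induction. That dose rests on one laboratory's experience, so I will log recoveries by genotype. Homozygotes also sometimes die around mating, so I need spares.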